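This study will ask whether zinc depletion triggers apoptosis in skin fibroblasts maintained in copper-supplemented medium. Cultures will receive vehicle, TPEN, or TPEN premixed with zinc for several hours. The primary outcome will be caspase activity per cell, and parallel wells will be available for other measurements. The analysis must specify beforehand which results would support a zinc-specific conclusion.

**Rationale.** Reversal by zinc will show only that the effect needs unoccupied chelator. In aerated, zinc-free buffer, oxygen lets TPEN strip Cu(I) from a strong synthetic ligand by trapping it as Cu(II), and zinc preloading blocks this. Copper-loaded fibroblasts lose copper, manganese and zinc to TPEN, although there it might simply bind surplus Cu(I) directly.

**Added groups.** We will include the membrane-permeant Cu(I) chelator PSP-2, both free and preloaded with equimolar Cu(I). All chelators will start at 10 µM for five hours, at which PSP-2 should roughly halve copper and spare zinc, iron and manganese.

**Comparisons.** Each group will be compared with vehicle for caspase activity and viability, since loaded PSP-2 could have effects of its own. Inductively coupled plasma mass spectrometry will measure total metals. A negative PSP-2 result will count only if copper fell.

**Decision rules.** If free PSP-2 reproduces the apoptosis and the loaded form is inactive and nontoxic, we will pursue copper without ruling out zinc. We will name zinc only after copper and manganese checks and supporting zinc transporter manipulation. Otherwise, we will report zinc-reversible apoptosis as probably metal-dependent.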